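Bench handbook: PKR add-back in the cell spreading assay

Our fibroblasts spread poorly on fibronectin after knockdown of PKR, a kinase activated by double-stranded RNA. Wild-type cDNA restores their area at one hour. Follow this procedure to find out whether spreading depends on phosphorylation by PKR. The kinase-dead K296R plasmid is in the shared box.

Most people would first try K296R alone. However, even a well-expressed mutant can fail through altered conformation or binding, falsely implicating catalysis.

1. Above all, pair K296R with single RNA-contact substitutions in the RNA-binding region. These impair activation from another domain, whereas two active-site mutants might share a side effect.
2. Include the whole RNA-binding region without the kinase domain, since it cannot phosphorylate anything.
3. Knock down through the untranslated region to spare the constructs, and match expression so that dose cannot explain differences.
4. Verify inactivity by measuring eIF2α phosphorylation after poly(I:C) transfection in PKR-null cells and, ideally, our fibroblasts.
5. List activity beside spreading. One inactive rescuer argues that catalysis is dispensable, whatever K296R does. Uniform failure only makes a requirement more plausible, and one failing mutant leaves it unresolved.
6. Check rescuers for residual activity, which blots can miss. Fragment rescue in knockout cells is stronger evidence. Test suspected binding defects by co-immunoprecipitation before reporting them.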